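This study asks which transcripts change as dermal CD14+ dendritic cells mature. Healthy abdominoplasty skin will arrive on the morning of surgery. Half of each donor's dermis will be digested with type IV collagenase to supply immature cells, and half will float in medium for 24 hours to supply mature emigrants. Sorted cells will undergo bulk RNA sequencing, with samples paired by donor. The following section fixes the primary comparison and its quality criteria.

**Primary comparison.** We will compare CD14+CD1c+ digest cells with CD14+CD1c+ emigrants. Both will come from live, single CD45+HLA-DR+CD3−CD19− events, with autofluorescent and XCR1+ cells removed. Separate fluorescence-minus-one controls will define positivity, allowing for slight CD1c dimming in culture.

**Rationale.** The digest's total CD14+ population includes CD1c− macrophages that pass the autofluorescence gate but rarely emigrate. Their genes would therefore appear repressed by maturation. Unchanged dendritic-specific genes would appear induced by about 1/(1−f), where f is the macrophage share of digest RNA. Pairing by donor cannot remove this bias, since it runs the same way in every pair.

**Quality criteria.** Digest CD14+CD1c− cells will be sequenced separately. If our downregulated genes resemble their profile, we will investigate contamination before interpreting them. CD80 and CD86 will confirm maturation but will not define gates.

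**Assumptions.** Support for this division is limited and varies between laboratories. A pilot will therefore establish yields, test whether CD1c− cells remain in cultured dermis, and test whether they stay CD1c− after a day in isolation.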